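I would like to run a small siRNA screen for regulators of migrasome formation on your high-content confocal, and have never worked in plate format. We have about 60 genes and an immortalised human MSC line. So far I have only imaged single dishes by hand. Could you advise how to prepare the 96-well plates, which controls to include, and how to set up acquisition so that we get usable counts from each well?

I would run a fixed-endpoint screen, transfecting in ordinary plastic plates and replating for imaging. Knockdown takes two to three days, by which time the original wells are too crowded to assign migrasomes to cells. Start with one control-only pilot plate.

To prepare the plates:

- Reverse transfect with 10 to 20 nM pooled siRNA and about 0.2 µL RNAiMAX per well.
- Coat black, #1.5 glass-bottom plates with 10 µg/mL fibronectin for an hour at 37°C. Use the inner 60 wells and fill the rest with PBS.
- In the pilot, also try poly-L-lysine at 5 µg/cm² (50 µL of 32 µg/mL for a 0.32 cm² well). Primary MSCs form migrasomes at retracting edges even when stationary, and can carry more on this coating. Your line may differ, so choose by counts and separation of controls. Keep fibronectin if your genes concern migration or integrin signalling.
- After 48 hours, replate about 500 to 1,000 cells per well, testing this range in the pilot. Leave plates on the bench for 20 minutes for even settling, then incubate for 16 to 24 hours.
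- Add an equal volume of warm 8% paraformaldehyde for 15 minutes, then stain with fluorescent WGA and Hoechst, without detergent. Pipette slowly and always leave liquid behind, because plate washers strip fibres.

Split the genes across three plates in duplicate wells, and repeat three times with shuffled positions. Each plate should include:

- Six to eight scattered non-targeting wells as the baseline, plus two mock-transfected wells.
- TSPAN4 or, on fibronectin, ITGA5 siRNA as a candidate positive control, verified in your pilot. A ROCK inhibitor is a useful fallback.
- A lethal siRNA, such as PLK1, to confirm delivery.

Use a 40x water objective if available, with hardware autofocus on the glass and three to five planes about 0.7 µm apart. Start with 25 to 36 adjoining fields per well, aiming for at least 100 cells per gene per repeat. Expose for the fibres, even if cell bodies saturate.

Count round objects of roughly 0.5 to 3 µm on fibres all around the outside of the cell mask, checking against 20 hand-scored images. Report migrasomes per cell relative to each plate's controls, alongside cell number and fibre length, to flag toxicity and migration or retraction defects. Confirm hits with individual siRNAs, qPCR and live imaging.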